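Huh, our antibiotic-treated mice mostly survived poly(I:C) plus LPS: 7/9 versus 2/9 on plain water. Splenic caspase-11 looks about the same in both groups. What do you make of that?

My best guess is that depleting the microbiota dampened something other than caspase-11 induction, such as its activation or the TNF and IL-1 response. Death at moderate LPS doses can require TLR4 despite priming, so weaker TLR4 signaling alone could protect. Equal protein doesn't mean equal activity, and spleen may not reflect gut, liver or lung.

It's still provisional, since 7/9 versus 2/9 gives a two-sided Fisher's p of about 0.06, and cage effects could contribute. I'd repeat with several cages per group, confirming depletion by fecal 16S qPCR. Track water intake and weight too, since mice often avoid antibiotic water.

Collect plasma for TNF at 90 minutes, then IL-18 and tissues for cleaved gasdermin D at four to six hours. Lower early TNF suggests a weaker TLR4 response. Less cleavage suggests reduced activation, while equal cleavage suggests downstream or parallel protection. If recolonizing after washout restores susceptibility and washout alone doesn't, that implicates the microbiota over a direct drug effect.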